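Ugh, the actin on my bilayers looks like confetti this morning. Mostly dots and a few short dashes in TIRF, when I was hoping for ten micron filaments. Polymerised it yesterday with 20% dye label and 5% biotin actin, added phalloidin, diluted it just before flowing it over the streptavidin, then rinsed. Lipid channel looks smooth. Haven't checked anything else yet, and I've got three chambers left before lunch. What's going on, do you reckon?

If you loaded in the usual 50 mM KCl, my bet is long filaments caught at one point, waving out of the TIRF field. Actin and native streptavidin are both negative and repel at low salt, though near-neutral recombinant streptavidin may not. Next would be shearing during dilution, loading or rinsing, depolymerisation if the phalloidin was insufficient, then poor polymerisation, since 20% labelled actin can be troublesome.

Before using another chamber, check this one in widefield for waving tails. Then dilute some stock into F-buffer with a cut tip, lay a drop on a polylysine coverslip and look. Check a fresh field at low power, because illumination can break filaments too.

If they're long, load chamber one slowly with a cut tip in 0.5 M KCl to screen the repulsion, or use NeutrAvidin if you need low salt. Wait ten minutes, and image before and after a very gentle rinse at the same salt to catch any breakage. Check they stay flat in your imaging buffer. If tails still flicker, allow longer or add 0.2–0.3% methylcellulose.

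If they're already short, check that your buffers contain about 50 mM KCl and 1–2 mM MgCl₂, and that phalloidin was at least equimolar with actin. Retry the dilution with 1 µM phalloidin.

If it's still confetti, polymerise fresh actin at 2–5 µM with 10% dye, 5% biotin and fresh ATP for an hour, adding phalloidin afterwards, as adding it early gives more, shorter filaments. I'd start that now anyway and save two chambers for after lunch.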